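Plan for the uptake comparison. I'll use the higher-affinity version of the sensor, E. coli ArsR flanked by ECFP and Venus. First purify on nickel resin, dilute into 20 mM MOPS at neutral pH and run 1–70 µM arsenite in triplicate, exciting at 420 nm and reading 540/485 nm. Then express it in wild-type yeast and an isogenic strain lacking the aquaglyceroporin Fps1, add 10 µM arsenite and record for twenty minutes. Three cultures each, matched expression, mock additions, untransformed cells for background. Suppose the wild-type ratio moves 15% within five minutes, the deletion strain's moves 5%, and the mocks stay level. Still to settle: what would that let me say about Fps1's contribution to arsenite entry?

Level mocks argue against drift or an addition artefact, and with isogenic strains, matched expression and background subtraction, the difference should reflect cytosolic arsenite. Could it come from removal instead of entry? The deletion strain would have to export or sequester arsenite much faster, but substantial induction of the Acr3 exporter takes longer than five minutes in previously unexposed cells. Slower entry is the natural explanation, and fits a channel that passes neutral As(OH)₃.

The ratio reports sensor occupancy, which saturates, so 15% against 5% need not mean exactly threefold influx. The titration will show roughly where the response is linear, and initial slopes within that range will give the better rate comparison. The remaining 5% suggests other routes, such as hexose transporters.

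Provided the three cultures agree, I can say that Fps1 is a major route of early arsenite entry at 10 µM: deleting it cuts the five-minute sensor response by about two-thirds, while some arsenite still enters without it.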